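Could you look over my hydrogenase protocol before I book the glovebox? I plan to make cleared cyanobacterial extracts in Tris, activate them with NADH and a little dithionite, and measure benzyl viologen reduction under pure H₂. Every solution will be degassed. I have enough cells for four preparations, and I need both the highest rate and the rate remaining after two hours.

I would add anaerobic desalting followed by reduced glutathione. With oxygen exclusion alone, extracts can show about half their attainable peak and stall long before your late reading. Whether the treatment helps with Tris, pure H₂ or your activators is untested, so spend the first preparation finding out.

1. Keep one portion untreated.
2. Desalt the rest in 0.5 mL loads on 5 mL columns, each flushed with 25 mL of anoxic buffer. Elute in about 2.5 mL and quantify protein.
3. Split the eluate and give half fresh reduced glutathione at 2.5 mM. Match all three portions at 0.5 mg/mL.
4. Assay each with and without your activators, diluting into ten volumes of H₂-equilibrated buffer at 30°C with 1 mM dye. Monitor 545 nm for 200 minutes.
5. Include thiol-only, hydrogenase-free and no-H₂ controls. Match the activators in these, because dithionite itself reduces viologen.
6. Compare the opening, fastest and 120–150 minute rates, each over 30 minutes.

If the combined treatment wins, use it for the remaining three preparations.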